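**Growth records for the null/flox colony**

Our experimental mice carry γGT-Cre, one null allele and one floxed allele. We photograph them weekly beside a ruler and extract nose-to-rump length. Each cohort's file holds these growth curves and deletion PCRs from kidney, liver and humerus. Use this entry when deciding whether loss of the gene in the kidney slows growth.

Nose-to-rump length mostly measures spine, yet the only bone on file is a humerus. γGT-Cre can recombine in the spine while long bones remain negative.

1. Test vertebrae and spinal cord separately in several mice, including deformed ones, because neither shares the limb skeleton's origin. Add intestine and endocrine organs, which also influence growth.
2. Screen ear for germline excision, distinguishing it from the inherited null. Tail bands may be regional.
3. Score newborn tails and radiograph all spines, recording defects by genotype. Hidden wedging or fusion can shorten the trunk.
4. Report limb lengths separately, with minerals and hormones, because spinal deletion potentially confounds body length.
5. Include Cre-negative null/flox littermates, since body-wide heterozygosity may affect size.
6. Follow a positive spine with embryonic and adult reporter mapping and expression checks. Deletion may be harmless in cells that never use the gene.
7. Confirm with another proximal tubule driver, because local and renal effects can coexist.

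The evidence covers only one floxed gene, so repeat step 1 for every new cross.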